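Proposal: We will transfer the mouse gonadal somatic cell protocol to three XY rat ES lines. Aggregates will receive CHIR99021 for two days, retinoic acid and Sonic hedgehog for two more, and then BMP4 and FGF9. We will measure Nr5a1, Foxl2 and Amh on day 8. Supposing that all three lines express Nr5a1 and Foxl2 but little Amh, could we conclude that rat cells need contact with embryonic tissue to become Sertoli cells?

Review: The inference treats the final culture as neutral ground, although every cell in it has had a strong developmental instruction a few days before. Such instructions can have consequences that last beyond the exposure. What looks like a missing requirement may then be something the experimenter supplied.

The candidate here is CHIR99021, an activator of pro-ovarian WNT signalling. Mouse XY cells on this schedule give just the profile you describe, perhaps through a lasting effect of that treatment, and yet they can become Sertoli-like without embryonic tissue. I can only suspect the same in rats, but three lines would all share the bias, and you could spend a year on unnecessary co-cultures.

Please add an arm using the condition that works in mice. Retain the initial CHIR99021, then give 20 μM IWR1 from day 4 to inhibit WNT, alongside 20 ng/mL BMP4 and 2 ng/mL FGF9, preferably in 10% KSR. Don't remove BMP4 on embryological grounds, since mouse cells become functional with it present. Sample on day 8 and later, as rat timing may differ. If the suspicion is right, Amh and Dhh should rise and Foxl2 should fall relative to the arm without IWR1.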